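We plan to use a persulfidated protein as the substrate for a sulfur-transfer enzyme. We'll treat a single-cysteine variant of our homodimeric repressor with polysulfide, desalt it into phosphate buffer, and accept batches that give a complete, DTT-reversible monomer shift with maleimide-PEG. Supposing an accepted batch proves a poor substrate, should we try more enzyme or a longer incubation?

Consider first how a batch earns acceptance: it goes through reactive steps, each assumed to make just one change. Any of them can make another while the quality test still looks perfect. Restoring copper and zinc to the enzyme SOD1, for instance, can oxidize its cysteines even though metal content and activity come out right.

In your case, polysulfide can join the subunits, probably through a sulfur chain, and labeling can then separate them into PEGylated monomers. A batch consisting solely of covalent dimer could pass, and you would blame the enzyme for ignoring a free persulfide it was never offered. Desalting hasn't been shown to prevent this.

Your test supports the presence of added sulfur, but only unlabeled material shows the form that enters the assay. Before changing the enzyme conditions, run some of the batch without label on a non-reducing gel, unboiled. Beside it load portions given 1–5 mM maleimide-PEG, with and without subsequent excess DTT. In the unlabeled lane, divide dimer intensity by dimer plus monomer. Accept batches that are monomeric there and also shift reversibly. If yours is largely dimer and the native repressor has another cysteine, put a variant keeping only that one through the same test.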